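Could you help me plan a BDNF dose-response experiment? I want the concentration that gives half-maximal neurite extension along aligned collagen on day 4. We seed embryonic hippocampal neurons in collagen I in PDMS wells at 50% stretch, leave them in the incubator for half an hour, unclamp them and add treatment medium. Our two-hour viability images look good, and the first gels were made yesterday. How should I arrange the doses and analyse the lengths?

Recast before spending any more BDNF. Unclamping at that strain after the collagen sets can leave few neurons alive by day 3, despite good two-hour images. Your curve would describe scarce survivors and could confuse survival with extension.

First, change the order. Unclamp after about five minutes at room temperature, as short fibrils appear, and then incubate for 30 minutes at 37 °C. Use labelled collagen to choose the earliest hold that aligns your batch. A 30–40% stretch is enough, but reducing strain alone is not a proven remedy.

Second, validate untreated gels against unstretched ones on day 3, using live/dead staining and a metabolic assay. The latest safe release time is unknown, so this check matters. Score alignment separately at several depths as mean cos(2θ), measuring θ from the direction perpendicular to the stretch.

Third, randomise gels from each dissection to vehicle and logarithmically spaced doses. Average neurite extension per living neuron within each gel, fit a four-parameter logistic curve, and repeat with independent dissections. Report survival at every dose beside the half-maximal concentration.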